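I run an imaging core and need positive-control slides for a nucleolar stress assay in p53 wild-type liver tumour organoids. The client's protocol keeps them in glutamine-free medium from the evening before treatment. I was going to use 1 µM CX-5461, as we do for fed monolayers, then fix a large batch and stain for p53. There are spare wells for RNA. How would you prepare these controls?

A p53 stain reports polymerase I inhibition only when the dose actually depletes pre-rRNA, and that dose depends on the medium. Glutamine-deprived cells can show neither response at 1 µM despite ongoing uL5/uL18 production, so your positive slides could come out blank.

Run a pilot before fixing the batch.

1. Hold organoids for 16 hours in the client's medium, with parallel wells supplemented to 4 mM glutamine.

2. Expose both sets to vehicle, 1, 5 and 10 µM for eight hours. Include an MDM2 inhibitor to verify p53 staining.

3. Measure the 5′ external transcribed spacer by RT-qPCR in sister wells, scoring RNA and staining against medium-matched vehicle.

4. Prepare slides at the lowest concentration that changes both without glutamine. Suspect a signalling defect only when RNA falls without increased staining.

About 10 µM can restore both in colorectal cultures, but your pilot must establish whether that carries over to liver organoids. Before labelling the slides as nucleolar stress controls, check γH2AX, uL5/uL18 dependence and independently titrated BMH-21, since CX-5461 also affects topoisomerase II.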